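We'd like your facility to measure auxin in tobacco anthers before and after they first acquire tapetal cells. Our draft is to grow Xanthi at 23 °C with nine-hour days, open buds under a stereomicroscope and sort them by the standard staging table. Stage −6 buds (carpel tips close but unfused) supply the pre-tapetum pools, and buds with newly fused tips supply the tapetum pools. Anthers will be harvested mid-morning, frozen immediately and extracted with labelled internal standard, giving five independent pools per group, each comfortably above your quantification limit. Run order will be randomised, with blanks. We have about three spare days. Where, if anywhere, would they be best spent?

Five independent pools, labelled internal standard and signal well above the quantification limit leave me little to worry about analytically. Immediate freezing limits auxin turnover, a fixed harvest time controls daily variation, and randomised runs with blanks cover drift and carryover. Three more days on the chemistry would buy very little.

The sorting is less direct, because the groups are defined by a cell layer inside the anther but chosen by looking at the carpels. A staging table records which events coincided in the plants used to construct it. Carpel fusion doesn't cause tapetum formation, so the landmark transfers only if the two organs keep the same relative pace. Nothing here establishes that they do in Xanthi at 23 °C with nine-hour days. A general slowing would be harmless, since buds are sorted by shape, but cultivar or growing conditions could also shift one organ against the other.

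Would a small shift matter? Between widely separated stages it probably wouldn't, but these groups sit close together and must straddle a single event. If stage −6 anthers already contain tapetal cells, the experiment would compare younger with older tapetum. The replicates could agree beautifully, and neither the stereomicroscope nor the auxin values would expose the mistake. I don't know that the timing differs, but extraction destroys the evidence, and sectioning can settle it in roughly the time available.

I would spend the three days on histology before collecting the pools. Take about five buds from each proposed class and from the classes just before and after, all grown under your conditions. Record their carpel appearance, then fix, embed and cut stained transverse anther sections, looking for a tapetal layer around the sporogenous tissue. If it is consistently absent at stage −6 and present at fusion, proceed as drafted. If not, move the collection windows to the latest class that consistently lacks it and the earliest that consistently has it.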